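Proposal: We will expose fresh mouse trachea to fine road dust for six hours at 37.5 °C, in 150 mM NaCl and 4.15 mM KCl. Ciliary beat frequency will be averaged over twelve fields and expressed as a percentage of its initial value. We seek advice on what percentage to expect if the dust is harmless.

Review: Dividing by an initial value presumes that the preparation would stay there if left alone. Organs in a dish often do not, and their own course becomes part of the apparent response.

Expect roughly 70%, although the evidence for that size is thin. Trachea in these two salts holds up for about two hours and then slows, so harmless dust would look toxic.

Add 10 mM glucose, or 1.80 g of the anhydrous sugar per liter. Frequency is then sustained for twelve hours, without added calcium, magnesium or buffer. That will not bring your answer to 100%, because untreated tissue now accelerates by about a third, and no one knows why. Hold a dust-free segment from each mouse in the same solution for the same six hours, and express the exposed segment as a percentage of that.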